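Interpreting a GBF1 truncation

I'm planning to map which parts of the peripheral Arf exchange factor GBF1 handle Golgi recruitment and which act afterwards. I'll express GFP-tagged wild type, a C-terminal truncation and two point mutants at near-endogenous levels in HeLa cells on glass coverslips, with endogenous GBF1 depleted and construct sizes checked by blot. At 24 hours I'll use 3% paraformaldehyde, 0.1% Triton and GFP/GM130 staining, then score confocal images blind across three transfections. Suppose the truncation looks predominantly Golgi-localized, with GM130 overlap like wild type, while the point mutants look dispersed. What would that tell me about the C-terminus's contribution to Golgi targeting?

It depends on how faithfully the stained image preserves the ratio of bound to free protein. Overexpression and clipped GFP could both distort that ratio, but near-endogenous levels and your blot largely deal with them. The truncation might also ride to the Golgi on endogenous GBF1 through its N-terminal dimerization region, although after a good depletion there should be too little partner left to carry most of it.

Golgi integrity matters too, since losing GBF1 activity can scatter the organelle and make a membrane-bound mutant look dispersed. Your GM130 channel will already show whether that has happened, so it needs no extra experiment.

The concern I can't dismiss is the sample preparation. GBF1 cycles on and off membranes within seconds, and much of it is normally cytosolic. Paraformaldehyde crosslinks over minutes, and Triton can then wash out soluble protein that was not secured, while molecules on crowded Golgi membranes are retained. A truncation that binds poorly in life could therefore lose its cytosolic haze and look crisply Golgi-localized, although labs have reported mixed results on this. GM130 overlap would hardly register the difference, because it describes where the surviving signal lies. The dispersed mutants are some reassurance that free protein survives, but they are full length and may be retained differently, and a construct with no binding would look diffuse however little remained. Blind scoring and repeat transfections would reproduce the same bias.

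So I would read your result as showing that the truncation retains some capacity to associate with the Golgi, while leaving open a substantial contribution from the C-terminus. Selective extraction is only a risk, but I am confident these images alone cannot exclude it. Before assigning that region to a step after recruitment, image the same GFP constructs live in depleted cells in glass-bottomed dishes, and compare Golgi-to-cytosol intensity at matched expression. If the truncation still matches wild type there, you can reasonably call the deleted region dispensable for steady-state targeting.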